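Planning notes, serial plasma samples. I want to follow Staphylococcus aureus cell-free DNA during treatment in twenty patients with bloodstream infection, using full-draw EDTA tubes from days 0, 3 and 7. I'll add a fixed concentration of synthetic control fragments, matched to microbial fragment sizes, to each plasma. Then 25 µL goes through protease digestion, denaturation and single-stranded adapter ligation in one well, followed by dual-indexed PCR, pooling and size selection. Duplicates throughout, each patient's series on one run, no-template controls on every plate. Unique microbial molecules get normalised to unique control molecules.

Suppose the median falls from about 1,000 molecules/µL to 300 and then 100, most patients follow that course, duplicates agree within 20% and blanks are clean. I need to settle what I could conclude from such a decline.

I could conclude that circulating S. aureus cell-free DNA fell during treatment in most of these patients, with the median down about 70% by day 3 and 90% by day 7.

Each step is roughly threefold, far beyond the 20% disagreement between duplicates. Even the day 7 level corresponds to about 2,500 molecules in 25 µL, so counting noise should be small at any reasonable recovery. Clean blanks argue against reagent background, and keeping each series on one run removes run differences from the comparison.

Could changing plasma composition mimic a decline by reducing library yield? The size-matched controls share the same well, so inhibition, ligation losses and competition from human DNA affect both counts and largely cancel. Counting unique molecules handles PCR duplication, and full draws keep EDTA concentration consistent.

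The quantity measured is plasma DNA, which comes from both living and dead bacteria, so I'll report it as a roughly tenfold fall in that marker over one week, with individual trajectories and paired fold changes.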